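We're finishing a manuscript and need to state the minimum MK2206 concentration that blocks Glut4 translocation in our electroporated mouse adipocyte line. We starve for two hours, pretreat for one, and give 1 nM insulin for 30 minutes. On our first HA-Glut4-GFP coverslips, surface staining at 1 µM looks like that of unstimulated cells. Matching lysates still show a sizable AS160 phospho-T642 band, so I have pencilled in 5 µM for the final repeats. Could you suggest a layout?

Hold off on 5 µM. Your coverslips and lysates can both be right, because leftover T642 phosphorylation need not support any translocation. Increasing the drug to remove it invites off-target effects.

Keep your timings, and lay out basal and insulin pairs for vehicle and seven half-log concentrations from 10 nM to 10 µM. In each of at least three repeats, image about 50 nonpermeabilized cells per coverslip and calculate HA/GFP after background subtraction.

Report the lowest concentration at which (insulin with drug − drug alone) / (insulin with vehicle − vehicle alone) falls within an agreed tolerance, say 0.05–0.10. Present the blot simply as evidence of Akt engagement.

Add cells coexpressing inhibitor-resistant Akt2-W80A, with both constructs near endogenous abundance. Their insulin dose-response should overlay that of uninhibited controls, both in vehicle and at your chosen dose. Failed rescue at 5 µM would be ambiguous, since established resistance extends only to 1 µM.

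Results differ among groups, so let these repeats test your first impression, and restrict the claim to your conditions.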